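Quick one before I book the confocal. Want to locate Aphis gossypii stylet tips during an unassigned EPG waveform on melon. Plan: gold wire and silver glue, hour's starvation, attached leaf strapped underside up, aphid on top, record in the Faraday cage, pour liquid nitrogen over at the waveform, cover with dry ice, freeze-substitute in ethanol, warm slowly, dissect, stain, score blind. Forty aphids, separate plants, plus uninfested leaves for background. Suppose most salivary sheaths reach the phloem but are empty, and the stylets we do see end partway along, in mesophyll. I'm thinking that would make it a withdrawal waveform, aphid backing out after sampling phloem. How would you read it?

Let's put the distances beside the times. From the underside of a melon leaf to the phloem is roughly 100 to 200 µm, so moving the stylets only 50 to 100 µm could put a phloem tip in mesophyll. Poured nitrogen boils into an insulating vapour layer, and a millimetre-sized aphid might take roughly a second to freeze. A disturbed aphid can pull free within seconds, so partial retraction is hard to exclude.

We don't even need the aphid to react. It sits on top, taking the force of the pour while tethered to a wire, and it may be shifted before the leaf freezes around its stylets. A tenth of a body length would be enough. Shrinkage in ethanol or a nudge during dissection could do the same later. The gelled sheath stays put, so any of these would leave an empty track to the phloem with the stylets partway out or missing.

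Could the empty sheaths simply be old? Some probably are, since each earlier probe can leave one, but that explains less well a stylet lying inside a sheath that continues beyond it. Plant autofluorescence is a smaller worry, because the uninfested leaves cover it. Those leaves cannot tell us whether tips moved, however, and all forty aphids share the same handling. Can we remove the likeliest cause of movement? Every aphid giving a probing waveform had its stylets inserted when the pour began, and the next thing it met was a stream of liquid capable of moving it far more than 100 µm. Later handling acts on frozen or fixed tissue, where sliding should be harder. The pour is therefore our first suspect, and the tips in mesophyll may simply be those that were dragged less far.

The nitrogen need not hit the aphid at all. The blade is only a few tenths of a millimetre thick, so cold applied to its far side should reach the stylets quickly, limiting retraction while the leaf takes the force.

I would not call this withdrawal. Repeat with the leaf and wire anchored to one holder, turned so that the aphid hangs underneath, and pour onto the upper face while recording, checking that the waveform runs right up to freezing. Try a small batch before booking to learn how many spare freezes you need, and assign the waveform only from shielded samples with visible tips.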